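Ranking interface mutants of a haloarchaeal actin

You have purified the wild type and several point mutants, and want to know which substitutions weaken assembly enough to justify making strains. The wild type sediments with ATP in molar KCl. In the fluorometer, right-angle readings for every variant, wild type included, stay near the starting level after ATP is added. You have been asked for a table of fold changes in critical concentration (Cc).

Scoring these mutants as assembly-defective would send you into strain construction with no evidence. Even your wild type is invisible in this assay. Haloarchaeal actin can form sedimentable polymer that scatters too weakly to detect, and waiting longer may not help. The main remedy is to add PEG, which probably works by bundling filaments.

1. Quantify each stock, using BCA for any variant lacking tryptophan.
2. Obtain a PEG-free Cc for each. Incubate dilutions with 2.5 mM MgATP for three hours at 37 °C, centrifuge at about 436,000 × g for 30 minutes, and extrapolate pelleted versus total protein to zero pellet. Do not rely on the supernatant, which also holds inactive protein.
3. Transfer the stocks into 2.9 M KCl, 5 mM MgCl₂, 10 mM HEPES at pH 7, 0.2 mM EGTA and 0.5 mM TCEP, without nucleotide.
4. Get a wild-type signal before proceeding. Try the top concentration with and without 17.6% PEG 8000, adding 3 mM MgATP. Run ADP and no-protein controls, and tune PEG until only the ATP reaction stands well above background. Inspect for KCl crystals and note the final salt concentration.
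5. Hold PEG and salt identical across variants. Prepare series around each pelleting Cc, including several lower points, and leave them for three hours at 37 °C. Read at 90° and 315 nm, then recheck some for further change.
6. Subtract blanks containing PEG and fit I = b + m·max(0, C − Cc), with C as total protein. Divide each mutant's Cc by the wild-type value. If a mutant stays flat, consult its pelleting data before calling it defective.

Tabulate apparent values and ratios from both assays, since crowding may shift variants unequally. The PEG level and timing are supported by only one protein and may need adjusting. These ratios do not predict filament turnover in your strains.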